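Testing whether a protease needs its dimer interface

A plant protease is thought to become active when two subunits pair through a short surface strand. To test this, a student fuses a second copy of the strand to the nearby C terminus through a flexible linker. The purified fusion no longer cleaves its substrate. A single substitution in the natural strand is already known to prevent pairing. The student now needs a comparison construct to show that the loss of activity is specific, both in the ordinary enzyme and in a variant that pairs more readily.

Build the control by scrambling the added strand. Keep its composition and linker, and move the key contact residues out of register.

Copying the known substitution into the tail is less safe. In the natural dimer it damages both partners, but a mutant tail faces an intact site at high local concentration. The uncapped fraction is 1/(1 + C/K), where C is the tail's effective concentration and K its untethered dissociation constant. If C is 10 mM, even a K of 1 mM leaves about 90% capped. Nor can the tighter variant be trusted to expel the tail, since whatever strengthens pairing may strengthen capping.

Assay unfused, native-tail and scrambled-tail proteins at equal concentrations, repeating the comparison for every enzyme form, activator and buffer. The block is specific if the native tail inhibits and the scramble matches unfused enzyme. Evidence for this design is limited, so if the scramble inhibits, test another and the linker alone. A specific block implicates the surface without identifying its partner.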